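A gel film that releases hardly any drug might seem to need a bigger payload. Yet with amorphous nanoparticles of a poorly soluble drug in a slowly disintegrating film, heavier loading can reduce the mass released, probably because drug precipitates inside the gel.

Protein spectra can mislead too. In nuclear magnetic resonance, a concentrated, folded protein may look unfolded because it clumps, erasing the signals from its rigid core. In both cases, a crowded sample understates what the material can do.

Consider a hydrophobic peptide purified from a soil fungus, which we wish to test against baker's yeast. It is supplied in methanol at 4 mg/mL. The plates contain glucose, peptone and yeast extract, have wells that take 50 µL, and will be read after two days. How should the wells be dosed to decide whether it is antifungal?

Here again, a substance with little affinity for water must work in an aqueous setting, where more material can mean less response. The well corresponds to the loaded film or sample tube, and the zone to the released drug or visible signal. Undiluted stock, at 200 µg per well, might therefore give a false negative.

Against bacteria, a hydrophobic peptide's zone can peak at a few micrograms and vanish at tenfold more, instead of levelling off. The cause is unknown, so measures aimed at clumping cannot be assumed to help, and in yeast the effect is only a suspicion. Test it with 0.02, 0.2, 2, 20 and 200 µg, each in 50 µL, alongside a solvent control. Then use twofold steps around any active dose to locate both edges of the inhibitory range.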